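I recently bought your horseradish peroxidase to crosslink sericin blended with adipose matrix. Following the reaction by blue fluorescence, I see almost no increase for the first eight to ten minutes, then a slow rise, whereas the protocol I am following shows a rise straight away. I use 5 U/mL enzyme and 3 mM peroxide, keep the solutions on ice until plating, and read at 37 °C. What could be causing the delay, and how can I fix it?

The likeliest cause is the cold start. A plate of ice-cold solution can take around ten minutes to warm in the reader, and the reaction is slow until it does. Keep the enzyme stock on ice, but prewarm the plate and sericin to 37 °C. Warm the adipose matrix only briefly, since it may gel by itself, then add peroxide last, mix and read immediately.

The delay could also be only apparent. HRP and peroxide together can lower a matrix digest's own blue fluorescence for roughly the first ten minutes, which could cancel the sericin's early rise. Adipose matrix may not do this, so check it alone with both reagents, since a blank without peroxide would miss the loss.

The next possibility is too much peroxide for the enzyme, because excess can inhibit HRP and gradually inactivate it. Try freshly diluted peroxide at 0.5, 1 and 3 mM, with 5 and 10 U/mL enzyme. Lower peroxide may start faster but give a lower final signal.

Antioxidants in either material can also cause a lag, because they are consumed before dityrosine accumulates. Dialysing the affected material should shorten it. Check that the blend is at pH 7.4 too, as acidic digest suppresses the fluorescence, and avoid buffers containing azide, which inhibits HRP.

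To distinguish these, compare cold and prewarmed samples of sericin alone, matrix alone and the blend, reading at your usual wavelengths and about 320/405 nm every 30 seconds. If warming removes the lag, you are done. If only the blend lags, look at the matrix. If prewarmed matrix alone dips during the lag, crosslinking may be starting on time, so check gelation separately before changing the recipe. Include 0.5 mM tyramine in buffer as an enzyme check. It should brighten promptly, and if it fails with fresh peroxide and freshly dissolved enzyme, request a replacement, quoting the lot number.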